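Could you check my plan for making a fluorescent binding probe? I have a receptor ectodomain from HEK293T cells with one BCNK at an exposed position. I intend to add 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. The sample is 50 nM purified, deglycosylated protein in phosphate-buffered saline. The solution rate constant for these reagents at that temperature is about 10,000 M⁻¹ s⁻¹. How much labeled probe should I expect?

A hasty estimate borrowed from live-cell staining would put your yield about five times too low. On intact cells, this reaction can slow sharply after a minute or two, leaving only around a fifth of an exposed site labeled. Reports vary among laboratories, so anyone counting on cells should check the fraction against a brightness-calibrated reference.

Your protein, however, is purified and dissolved in buffer. There is no cell surface involved, and ordinary solution kinetics is the right starting point.

Dye is in thirtyfold excess, so treat its concentration as constant and use f = 1 − exp(−k[dye]t). The product k[dye]t is 10,000 × 0.0000015 × 300 = 4.5, which predicts about 99% labeling. You should have nearly 50 nM probe before cleanup losses.

Run the reaction as planned and remove free dye by desalting. Confirm the degree of labeling in the usual way, by concentrating enough material to read protein and dye absorbance and correcting for the dye's contribution at 280 nm. You need no eGFP fusion or fivefold correction.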